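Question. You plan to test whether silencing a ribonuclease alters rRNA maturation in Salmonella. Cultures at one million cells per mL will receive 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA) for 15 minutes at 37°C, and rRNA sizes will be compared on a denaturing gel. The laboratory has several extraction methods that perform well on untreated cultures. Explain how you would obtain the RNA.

Model answer. All the available methods have been judged on control material alone. A comparison assumes that preparation affects both groups alike, but a treatment can change how a sample comes through that preparation. Handling every tube identically does not prevent this, and replication simply reproduces the false difference.

In this experiment, the evidence for faulty maturation would be altered rRNA mobility after Tat-PNA. An extraction that altered mobility only in treated samples would supply the hoped-for result, and the ribonuclease would wrongly get the credit.

Hot formamide lysis does this under the stated conditions. The 23S and 16S bands shift markedly, even after column cleanup and even with a scrambled PNA sequence, whereas lysozyme lysis with the same columns leaves them in place. The mechanism is unknown. Neither free Tat nor 5 μM conjugates of the carriers KFF and RXR show the shift, so the extraction must be validated with each intact conjugate.

I would therefore prepare untreated, targeting, scrambled and free peptide cultures of about five million cells each. After 10 minutes in RNAprotect Bacteria, I would pellet them and incubate in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. I would add 3.5 volumes of RLT buffer, bring ethanol to 60%, and purify on miRNeasy columns. Only if the scrambled and untreated bands aligned at equal loading would I interpret a change in the targeting lane.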